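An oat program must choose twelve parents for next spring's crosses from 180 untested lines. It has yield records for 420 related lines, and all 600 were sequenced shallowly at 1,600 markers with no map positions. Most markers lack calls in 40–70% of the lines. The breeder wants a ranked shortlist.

The shortlist depends on estimated relationships, so consider what gaps do to them. Reads land roughly at random. If each line is called at a fraction p of markers, two lines share calls at p². Mean filling makes every centered gap zero, so at p = 0.4 only 16% of markers inform a pair's relationship.

Other markers can predict each gap faintly. Recovery, R² = 1 − Σ(true − imputed)²/Σ(true − mean)², may be almost zero at the typical marker. Relationships, however, sum over all markers, so faint signals can accumulate, with most to gain where gaps are commonest. This mechanism is plausible but unproven, so let yield prediction decide.

1. Stack all 600 lines without phenotypes and insert marker means.
2. From least to most missing, regress each marker's observed calls on the others with a 100-tree random forest, replacing its gaps with unrounded predictions.
3. Repeat for up to ten passes. When Σ(new − old)²/Σ(new²) first rises, keep the preceding matrix.
4. Cross-validate GBLUP on forest-filled and mean-filled genotypes using identical, repeated folds, checking within subpopulations too.
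5. Rank the candidates using whichever predicts yield better, however low its recovery R².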